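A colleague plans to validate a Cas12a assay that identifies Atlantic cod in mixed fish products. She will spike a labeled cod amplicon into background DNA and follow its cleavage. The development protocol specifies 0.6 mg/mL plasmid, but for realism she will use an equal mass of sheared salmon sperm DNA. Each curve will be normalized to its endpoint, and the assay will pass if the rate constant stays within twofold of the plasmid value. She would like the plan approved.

The dose is being carried from plasmid to genomic DNA, while the pass criterion ignores how much target gets cut. With S. pyogenes Cas9, that exchange can leave roughly four fifths of the target intact while barely altering the fast rate, and it takes SpG and SpRY below detection. Salmon DNA perhaps offers more binding sites through its varied sequence and many ends. Cas12a might behave differently, but this plan could approve it despite a large loss of product.

She should spike identical amounts of amplicon into buffer alone, plasmid and her salmon stock, with both DNAs at 0.6 mg/mL. She should then measure cleaved over total target after 1 minute, 10 minutes and 2 hours. Should the DNAs differ or cleavage vanish, I would begin by titrating each through 0.2, 0.05 and 0.01 mg/mL in search of a usable loading. Full curves need exponential fits with unconstrained amplitudes, reported with the DNA type and dose.

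I am returning the plan so that she can add this comparison and a minimum cleaved fraction for passing.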